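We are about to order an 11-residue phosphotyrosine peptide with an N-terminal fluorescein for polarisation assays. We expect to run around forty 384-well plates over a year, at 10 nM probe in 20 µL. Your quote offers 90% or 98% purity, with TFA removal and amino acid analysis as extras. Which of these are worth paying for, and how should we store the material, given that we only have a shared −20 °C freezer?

Pay for 98% purity and skip both extras. Fluorescent impurities that cannot bind, such as free dye or unphosphorylated peptide, shrink your polarisation window. Residual TFA is negligible at 10 nM, and fluorescein absorbance gives an adequate concentration without amino acid analysis.

Forty plates use about 310 mL, or 3 nmol of probe (roughly 6 µg), so the smallest quantity offered will be ample. Check that the HPLC trace and mass spectrum confirm the labelled, phosphorylated product.

Your freezer is fine for a year:

1. Let the vial reach room temperature before opening. Dissolve a portion at about 100 µM in buffer near pH 7.5, using a little DMSO first if needed, and keep the rest dry.
2. Measure a dilution at about 494 nm in pH 9 buffer, using an extinction coefficient of roughly 75,000 per molar per centimetre.
3. Freeze about fifty 12 µL aliquots at 10 µM in tightly capped, low-binding tubes. Each makes 12 mL at 10 nM, enough for one plate plus dead volume.
4. Store everything in a sealed, lightproof box with desiccant at the back of the freezer. Use an insulated box if it defrosts automatically.

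Make working dilutions on the day, with 0.01% Tween-20 to keep the probe from sticking to plastic.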